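A brown well in a Legiolert tray is counted as Legionella pneumophila. I've been reading that other bacteria can give the same colour, and that one of them settling in a tap can imitate a stubborn hot spot, even while positives elsewhere in the plumbing are real.

Then there's Eagle, a marker traditionally assigned to four neural stem cells per half-segment of the fly embryo. In the thorax it marks a fifth, which gets taken for one of the others. In both cases, a signal that's trustworthy in one location includes strangers in another.

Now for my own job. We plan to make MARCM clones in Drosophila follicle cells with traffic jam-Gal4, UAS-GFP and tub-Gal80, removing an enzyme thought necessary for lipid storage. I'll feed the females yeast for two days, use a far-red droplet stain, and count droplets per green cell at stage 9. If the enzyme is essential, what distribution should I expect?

Colour alone will decide who belongs in my sample, so anything else that shares it will be credited to the mutants. Green is my brown well, and each stage is a separate tap needing its own confirmation. Clean labelling should give one peak near zero. Mislabelled cells would add a normal-looking group, tempting me to propose a backup enzyme.

With actin-Gal4, there's limited evidence that non-mutant follicle cells turn green from stage 6 onward, probably because there's too much Gal4 for Gal80. That calls for earlier scoring or independent genotyping. My driver differs, so the leak is only a suspicion, and I can't borrow that cutoff.

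I'll image matched flies lacking FLP at each stage, keeping temperature and settings identical. If stage 9 shows green cells, I'll switch to loss of ubiquitin-driven nuclear GFP. Rough dissection can counterfeit that loss, so I'd use needles, postpone pipetting until after fixation, and check both twin spots and ovaries that can't make clones.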